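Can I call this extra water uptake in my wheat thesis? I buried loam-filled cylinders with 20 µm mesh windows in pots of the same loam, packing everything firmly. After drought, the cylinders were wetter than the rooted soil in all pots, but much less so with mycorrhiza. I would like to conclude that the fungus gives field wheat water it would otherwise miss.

You could be crediting the fungus with water that field wheat gets anyway. However firmly packed, drying loam can partly disconnect at mesh, and hyphae may just repair that connection.

This has not been widely tested, so check it. Dry replicate uninoculated cores, some divided by mesh and some whole, with tensiometers straddling the midpoint. When the upper soil is as dry as your rooted soil, the lower reading predicts cylinder moisture through your retention curve. Your controls should resemble the divided cores. Claim extra depletion only if colonized cylinders are clearly drier than the whole cores predict.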